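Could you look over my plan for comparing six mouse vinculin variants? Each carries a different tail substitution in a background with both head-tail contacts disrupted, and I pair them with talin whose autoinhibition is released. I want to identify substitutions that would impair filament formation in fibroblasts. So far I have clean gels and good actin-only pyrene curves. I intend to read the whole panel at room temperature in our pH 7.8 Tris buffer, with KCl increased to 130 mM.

Change the conditions before you spend the panel. In that buffer even the parent complex will probably look inactive, leaving you no way to recognize a defective variant. Salt screens the binding you need, and you would be omitting the warmth and lower pH that help actin assemble.

Make your primary comparison at 37 °C in MOPS adjusted to pH 7.0 at that temperature, with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Prewarm everything and probe a spare sample. Begin near 2 µM actin, reducing it if the lag disappears.

Establish stimulation with the parent first, including each partner separately. Then titrate the variants over low micromolar concentrations and score each as its maximum slope divided by that of actin alone in identical buffer.

Also test every preparation at 20 °C, pH 7.8 and 25 mM KCl. A variant active only there is functional but sensitive to conditions. One that fails everywhere needs a quality check before you blame its substitution.

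Try 130 mM afterward, as even the parent may not tolerate it. Confirm differences by TIRF counting and with profilin before extrapolating to fibroblasts.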